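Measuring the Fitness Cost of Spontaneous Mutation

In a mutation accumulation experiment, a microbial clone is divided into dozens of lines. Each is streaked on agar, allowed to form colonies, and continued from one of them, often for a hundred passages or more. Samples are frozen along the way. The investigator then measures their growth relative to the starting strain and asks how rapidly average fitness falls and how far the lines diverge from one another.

Suspend the whole colony at every passage, and inoculate the next plate from that mixture. A colony contains different habitats: its expanding margin is thought to reward rapid division, and its depleted interior the ability to withstand stress. A toothpick placed habitually in either one selects in the same direction at every passage, however impartially the colony was chosen. Interior sampling yields slower, more stress-resistant lines and inflates the apparent growth decline, whereas marginal sampling conceals part of it.

Mark each plate before use, and after a fixed incubation identify the isolated colony nearest the mark. Remove it out to its outermost edge, leaving adjacent colonies untouched. Vortex it in 1 mL of sterile phosphate-buffered saline until all clumps disappear. Complete collection and dispersal matter most, since they give every living cell the same chance of continuing the line. Plate without delay, at a dilution previously found to give well-spaced colonies.

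At intervals, determine the viable count per colony, N, by dilution plating. Express fitness changes per generation, allowing approximately log₂N generations per passage. A smaller loss per passage may simply reflect fewer divisions.

Mixing cannot prevent faster mutants from multiplying disproportionately within a colony. Assess this remaining bias by simulating growth to N followed by a random single-cell draw, repeated for the full number of passages, both with and without mutational effects on growth. Match the results against observed mean fitness, variance among lines, and the proportion of lines fitter than the ancestor. State the range of mutation rates and beneficial fractions that fit, and obtain mutation counts by sequencing.

Evidence for the positional effect comes from E. coli on rich medium, and its magnitude elsewhere is unknown. For lines already propagated from one region, name that region and test their stress survival alongside the ancestor's.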